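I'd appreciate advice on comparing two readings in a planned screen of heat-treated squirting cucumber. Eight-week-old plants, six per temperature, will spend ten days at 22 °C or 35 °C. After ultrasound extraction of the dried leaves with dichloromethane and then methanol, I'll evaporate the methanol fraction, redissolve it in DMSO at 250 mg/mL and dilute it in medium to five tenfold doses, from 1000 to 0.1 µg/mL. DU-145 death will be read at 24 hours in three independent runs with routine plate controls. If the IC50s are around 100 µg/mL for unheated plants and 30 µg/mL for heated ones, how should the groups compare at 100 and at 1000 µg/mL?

If this comparison proved misleading despite clean plate controls, one place to look would be the solvent, since untreated wells cannot reveal DMSO toxicity. However, diluting a 250 mg/mL stock to 1000 µg/mL leaves 0.4% DMSO, and the 100 µg/mL dose contains only 0.04%. Substantial killing of DU-145 cells within 24 hours would generally take a few percent. Both groups also receive the same DMSO at each dose, so it cannot plausibly explain either the toxicity or the difference between them.

A step that even vehicle wells cannot check is the extract's transfer into aqueous medium. Active material could precipitate at the top dose, making the curves level off early. To change the comparison much, solubility would have to run out near the IC50s. That is unlikely here, because dichloromethane has already removed much of the waxy, poorly soluble material, leaving a relatively polar methanol fraction.

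The comparison therefore follows from where each dose sits on its curve. Assuming a Hill slope of one and a maximum near complete killing, the fraction killed is the dose divided by the sum of the dose and the IC50. Tenfold spacing will define the real slope only loosely, so the resulting percentages are rough.

At 100 µg/mL, the heated-plant extract should kill clearly more cells, roughly 75 to 80% against 50% for the unheated extract. At 1000 µg/mL, both should kill nearly all the cells, roughly 97% and 91%, and they may be indistinguishable, especially if the curves are steeper. That convergence is expected at about 33 and 10 times the respective IC50s and is fully consistent with a roughly threefold difference in potency. The 100 µg/mL reading is the informative one for comparing the groups.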